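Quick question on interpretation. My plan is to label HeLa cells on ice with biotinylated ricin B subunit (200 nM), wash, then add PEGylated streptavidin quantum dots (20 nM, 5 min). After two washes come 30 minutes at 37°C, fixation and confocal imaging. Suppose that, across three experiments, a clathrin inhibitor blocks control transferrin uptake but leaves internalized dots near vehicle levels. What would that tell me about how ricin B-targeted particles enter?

The interpretation depends first on whether the dots report ricin B binding. Quantum dots can stick to cells or be taken up with fluid, and such uptake might survive clathrin inhibition. To explain the result, however, it would have to supply much of the internal signal. These dots are PEGylated, are applied at only 20 nM for five minutes in the cold, and are washed away before warming, leaving little for fluid uptake. Ricin B, meanwhile, binds abundant surface galactose residues, and streptavidin captures its biotin rapidly. Untargeted dots should therefore be a small minority. Omitting ricin B or competing with lactose would confirm this, but there is little reason to expect a surprise.

A second concern is that dots remaining on the surface could be scored as internal, hiding an inhibition. This matters at the thin edges of HeLa cells, but confocal sections through the cell body can distinguish endosomal puncta from membrane labelling, and surface dots would have to dominate the count to conceal a strong block. The transferrin control also shows that the inhibitor worked under these conditions.

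The remaining issue is scope. Each dot carries several streptavidins and can cluster ricin B and its receptors, so the particle may take a different route from the free protein. That limits extrapolation without affecting a conclusion about the particles themselves.

The result would indicate that ricin B-targeted dots enter HeLa cells largely by clathrin-independent endocytosis, or at least do not need clathrin for normal uptake over 30 minutes. A minor clathrin contribution, or compensation by another route, remains possible. The experiment does not identify the route, so distinguishing macropinocytosis-like, caveolar and other uptake would require further perturbations, such as EIPA, dynamin inhibition or caveolin depletion.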